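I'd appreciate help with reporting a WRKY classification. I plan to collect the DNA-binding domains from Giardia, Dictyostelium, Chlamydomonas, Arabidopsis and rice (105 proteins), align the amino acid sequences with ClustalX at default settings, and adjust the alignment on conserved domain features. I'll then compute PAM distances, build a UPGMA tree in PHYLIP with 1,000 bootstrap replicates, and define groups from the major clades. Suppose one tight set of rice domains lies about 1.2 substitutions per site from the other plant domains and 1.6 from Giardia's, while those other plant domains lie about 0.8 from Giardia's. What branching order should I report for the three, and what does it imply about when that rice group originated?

UPGMA joins the closest pair first, so it will unite Giardia with the other plant domains at a distance of 0.8, then attach the rice set outside them at an average distance of about 1.4. Read literally, that makes the rice group older than the split between Giardia and plants.

Could the method be producing that order? Using amino acids is appropriate, since nucleotide sites would be largely saturated at this depth. The algorithm does matter, because UPGMA assumes equal rates in all lineages, and your distances contradict that. If its tree and clock were right, the rice set would be equally far from Giardia and the other plants. Instead, those distances are 1.6 and 1.2.

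Allowing unequal rates, the three distances give branches from a common junction of 1.0 for the rice set, 0.2 for the other plants and 0.6 for Giardia. With Giardia as the outgroup, the two plant sets are relatives, and the rice lineage has changed roughly five times as much since they separated. UPGMA mistakes that extra change for age. High bootstrap support would not help, since resampling repeats the same bias. An ancient origin would also require the group to have been lost from, or missed in, every other lineage sampled.

Rebuild the tree with neighbour joining and, preferably, maximum likelihood with rate variation among sites before defining groups. Three distances alone cannot locate the root, so state that you are rooting on Giardia.

On that rooting, report (Giardia, (other plant domains, rice set)), with the rice set on a long branch. It is best read as a rapidly evolving group that arose within plants, and these distances give no support for an origin before Giardia diverged. Whether it is specific to grasses or monocots requires the full tree and more plant species.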